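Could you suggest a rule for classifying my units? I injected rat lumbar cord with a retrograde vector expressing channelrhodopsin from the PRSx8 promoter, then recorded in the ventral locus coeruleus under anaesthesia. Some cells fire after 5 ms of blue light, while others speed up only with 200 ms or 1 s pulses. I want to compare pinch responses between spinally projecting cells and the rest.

Include both kinds, once staining confirms that opsin is restricted to dopamine β-hydroxylase-positive cells. Accept any unit that keeps its waveform and reliably fires more during 1 s pulses than in the second before (paired permutation test, p < 0.01).

Your slow cells probably just have smaller photocurrents. Relayed excitation is improbable, because driving noradrenergic neurons seems to suppress unlabelled neighbours. Requiring brief-pulse locking would sacrifice between a third and half of your responders.

Results vary between laboratories, so verify this in your preparation by collision testing some slow units from the cord.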